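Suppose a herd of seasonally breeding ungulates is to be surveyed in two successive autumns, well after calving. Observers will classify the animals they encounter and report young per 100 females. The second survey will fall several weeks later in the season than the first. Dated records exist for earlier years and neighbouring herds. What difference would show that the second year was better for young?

An observed ratio equals the herd's true ratio multiplied by the chance of counting a calf relative to that of counting a cow. The absence of autumn births places no limit on that second factor, so a later count need not be lower. Indeed, Newfoundland woodland caribou surveys average about 10 more calves per 100 cows per month during growth, though hardly more, if at all, during the later decline.

Approximate the records, separately for growth and decline, as:

ratio = herd term + c × year + b × day + error

For two surveys g days apart in the season, subtraction gives:

observed difference D = same-date difference + b × g + error

Whether b reflects animal behaviour or accidents of scheduling, b × g cannot safely be credited to the second year. Fit the regression and take the 95% limits of b, L and U, significant or not. The same-date difference then runs from D − Ug to D − Lg, before sampling error.

Match dates to make g zero. Failing that, declare the second year better only if D − Ug exceeds the sampling margin.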